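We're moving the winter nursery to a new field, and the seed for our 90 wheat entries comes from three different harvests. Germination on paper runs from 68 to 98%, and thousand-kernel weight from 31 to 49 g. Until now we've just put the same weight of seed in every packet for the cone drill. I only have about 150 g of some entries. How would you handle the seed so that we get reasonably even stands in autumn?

Pack each entry to give the same number of viable seeds per square meter. With equal weights, your extremes could differ more than twofold in plant number.

Grams per packet equals target plants per square meter times plot area times thousand-kernel weight, divided by 1,000, then divided by germination and expected field establishment, both as fractions. I'd aim for 250 plants per square meter, unless your local norm differs, and assume that 80% of viable seeds establish. A lot at 31 g and 98% then needs about 10 g per square meter, while one at 49 g and 68% needs about 23 g.

Let the scarcest seed set the plot size. Keeping 30 g of a 150 g lot in reserve leaves 40 g for each of three replicates, enough for about 1.7 square meters in the worst case. If that is too small, use two replicates for the short entries, or short rows throughout, which are fine for survival scoring. I wouldn't thin the seeding rate to stretch them.

Paper germination flatters old, weak seed. For lots below about 85%, sow two sets of 50 seeds at drilling depth in trays of soil from the new field, at 10 to 15 °C, and count after two to three weeks. Use that emergence in place of both fractions in the formula. If a poor lot is freshly harvested, retest after five days of moist chilling at 5 °C, as it may only be dormant.

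Clean out broken and shriveled kernels before testing and weighing, and give everything the same fungicide seed treatment. Drill 2.5 to 4 cm deep into a firm, moist seedbed, blocking across any slope or drainage pattern, and run spare seed first to check the cone is level and empties over the plot length.

Count marked row lengths three weeks after emergence and again in spring, and record each lot's harvest year. That keeps weak seed from being mistaken for poor hardiness.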